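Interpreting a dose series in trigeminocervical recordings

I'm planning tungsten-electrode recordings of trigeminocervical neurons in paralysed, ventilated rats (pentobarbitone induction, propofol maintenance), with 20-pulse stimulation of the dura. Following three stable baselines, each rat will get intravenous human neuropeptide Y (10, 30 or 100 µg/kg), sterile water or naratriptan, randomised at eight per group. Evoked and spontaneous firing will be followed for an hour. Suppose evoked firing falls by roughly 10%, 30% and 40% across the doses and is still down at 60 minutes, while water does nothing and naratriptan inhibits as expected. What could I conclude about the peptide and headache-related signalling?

Neuropeptide Y constricts vessels, so the first question is whether firing merely follows blood pressure. At about 4.3 kDa, the doses are roughly 2, 7 and 23 nmol/kg. In about 40 ml/kg of plasma, these give initial concentrations of roughly 60 to 600 nM, enough to engage nanomolar-affinity receptors and raise pressure. Approaching saturation could also explain the smaller increment at the top dose.

However, circulating peptide is cleared over minutes, and the pressor response should largely fade within roughly 10 to 30 minutes. Autoregulation also buffers brainstem perfusion against moderate pressure changes. To explain a 30–40% reduction lasting an hour, the disturbance would need to be large and sustained, which is unlikely and would be evident on an arterial trace. Signalling in neurons can outlast circulating peptide. Anaesthetic accumulation or stimulus fatigue would also affect the water group, which stays flat.

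The result would therefore support dose-dependent, sustained inhibition of dural-evoked trigeminocervical firing by systemic neuropeptide Y, with naratriptan confirming that the preparation detects a known antimigraine action. It would not identify the receptor, distinguish peripheral from central action, or establish headache relief or a role for the endogenous peptide.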